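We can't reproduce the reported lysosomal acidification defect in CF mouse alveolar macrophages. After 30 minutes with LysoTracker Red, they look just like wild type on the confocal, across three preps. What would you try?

I'd switch to a ratiometric pH measurement, because LysoTracker can easily miss a modest shift. Your result may also be right, as the defect is disputed.

- Check the strain. Macrophages from gut-corrected FABP-hCFTR knockouts can express human CFTR, which might mask a defect, so use a line without the transgene.
- Load dextran carrying Oregon Green and a pH-insensitive reference dye overnight at about 0.25 mg/mL, then chase for two hours and image live.
- Calibrate each genotype from pH 4 to 6.5 in high-potassium buffers with 10 µM each of nigericin and monensin.
- Include 100 nM bafilomycin for an hour to prove you can detect alkalinisation.
- If the claim concerns phagolysosomes, use labelled zymosan instead.

Analyse about five mice per genotype, blinded. If both sit around pH 4.5 to 5, bafilomycin works and the CF cells are confirmed CFTR-deficient, I'd trust the negative.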